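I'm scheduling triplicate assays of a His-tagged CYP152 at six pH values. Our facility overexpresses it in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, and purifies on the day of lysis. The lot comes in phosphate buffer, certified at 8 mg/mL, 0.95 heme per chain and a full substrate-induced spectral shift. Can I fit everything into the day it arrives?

Your timetable relies on an overexpressed enzyme having acquired its cofactor in the cells. That can fail even with supplements, leaving empty protein that purifies alongside the working form. CYP152s can come out about half empty, which lowers rates per milligram and justifies giving the lysate 16 hours with hemin before purification.

That extra day only pays when there are vacant sites to fill, however. Your lot is 95% occupied, and its response to substrate shows that the heme is in functioning pockets. It already exceeds the roughly 75% that the incubation reaches.

Go ahead with the lot as supplied. Prepare the six buffers beforehand, keep the enzyme on ice, and run the eighteen reactions that day in three rounds, each covering every pH.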